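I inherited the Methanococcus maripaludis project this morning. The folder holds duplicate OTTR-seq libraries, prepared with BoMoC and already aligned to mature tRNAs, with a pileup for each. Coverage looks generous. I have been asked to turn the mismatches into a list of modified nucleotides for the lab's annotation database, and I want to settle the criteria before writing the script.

My habit would be to accept everything significant above 5%, but here that admits many G and C positions that are probably unmodified. Their background runs high and varies by site, so deep coverage lets them pass even a test against their own base's background. The duplicates will share those errors.

I need the rate threshold itself to change. Alongside adjusted p < 0.05, I'll demand over 10% for G/C and over 5% for A/U, filing lower significant sites as moderate-confidence. I'll check these starting values against rates plotted by base.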